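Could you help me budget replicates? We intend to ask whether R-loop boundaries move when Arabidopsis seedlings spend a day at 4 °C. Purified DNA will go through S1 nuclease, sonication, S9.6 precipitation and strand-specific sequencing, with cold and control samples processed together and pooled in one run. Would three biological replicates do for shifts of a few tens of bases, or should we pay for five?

Batch effects would be most reviewers' first concern, but handling and sequencing both groups together takes care of that.

Before counting samples, consider the step that all of them share: a digest is trusted to expose a border without disturbing it. Replication measures scatter. If the preparation alters the object, every replicate inherits the alteration, and they can agree closely on a false position.

For you, that step is S1. It can put R-loop boundaries in the wrong place and weaken enrichment at real peaks, plausibly through damage to the hybrid, although the mechanism is unsettled. The error has no established size, so you can't assume that it is small or that it cancels between treatments. Five replicates could still miss a cold response or mislocate one.

Change the enzyme before buying more libraries. Mung bean nuclease gives truer boundaries and strand-specific maps, removing the displaced strand and cutting the junctions with little loss of hybrid. Give the DNA 5 U of the TaKaRa enzyme in 100 µl overnight at 37 °C, and extract with phenol-chloroform before sonicating. Start with three replicates prepared this way, and let the scatter in their edge positions tell you whether you need five.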